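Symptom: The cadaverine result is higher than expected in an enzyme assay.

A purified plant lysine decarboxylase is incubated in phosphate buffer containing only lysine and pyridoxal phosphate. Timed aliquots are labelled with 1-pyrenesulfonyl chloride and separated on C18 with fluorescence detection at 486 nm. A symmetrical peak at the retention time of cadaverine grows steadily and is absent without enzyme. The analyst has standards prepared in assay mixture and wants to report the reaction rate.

Assessment: With this label, a high cadaverine result deserves a second look when the sample could contain histamine. Fully labelled histamine can form three fluorescent products of equal mass, and the last can elute just behind cadaverine and merge with it. Such samples require a histamine-only standard to locate the products, a gradient that separates the close pair, and a sum of the histamine areas.

This reaction contains a purified enzyme with lysine as its sole substrate. There is no histamine, nor any free histidine from which to make it. Cadaverine is a linear diamine and gives one peak, so the ordinary reading holds.

Action: Integrate that peak and calculate concentration as (area − calibration intercept) / calibration slope, using the standards made in assay mixture. Confirm that the areas lie within the calibrated range, and dilute and relabel any aliquots above it. Plot concentration against time and take the slope of the initial straight portion as the rate. If it still seems high, check the dilution factors and the amount of enzyme added, then report it.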